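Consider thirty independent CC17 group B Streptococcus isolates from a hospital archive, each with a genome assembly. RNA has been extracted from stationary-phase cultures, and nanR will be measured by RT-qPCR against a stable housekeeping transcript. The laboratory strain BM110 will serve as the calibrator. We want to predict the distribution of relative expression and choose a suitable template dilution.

At full efficiency, each cycle doubles the product, so F times as much template reaches threshold log2(F) cycles earlier. After housekeeping normalization, the reported ratio is R = 2^(−ΔΔCq), the isolate's expression divided by the calibrator's. Expecting R near one therefore assumes that the calibrator is typical.

Clonality cannot guarantee this, since a shared promoter sequence need not share its methylation. The restriction-modification system SagCOH1II methylates a site upstream of nanR and increases transcription. Write L for expression without the system and F × L for expression with it, where F exceeds one.

Now consider how a laboratory strain gets chosen. Restriction destroys incoming DNA, so a preference for easy transformation favors noncarriers. BM110 is one, and it expresses nanR at L, as a mutant deleted for the system does.

It follows that carriers give R = F and noncarriers give R = 1. Carriage in CC17 has a prevalence p of about 0.9, so we expect n × p = 27 of the thirty isolates to lie above the calibrator. This choice of denominator shapes the whole result.

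Each premise supplies a step.

1. Verify the denominator by comparing intact restriction-modification genes in the reference and the lineage.
2. Classify the isolates from assemblies or by PCR. Confirm activity with a methylation-blocked enzyme, which should cut only noncarrier DNA.
3. Locate the motif just upstream of nanR, confirming modification by methylation-aware sequencing if needed.
4. Predict high expression for each confirmed carrier.
5. Measure F, which the argument leaves unknown, using cDNA dilution series from a carrier and a noncarrier. Then fix the dilutions.
6. Run both controls every time and compare the groups, with isolates as replicates. Noncarriers far from one point to another cause.

Support for the model in natural CC17 noncarriers is limited, so that last check matters. For other genes, F may equal one or fall on either side of it.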